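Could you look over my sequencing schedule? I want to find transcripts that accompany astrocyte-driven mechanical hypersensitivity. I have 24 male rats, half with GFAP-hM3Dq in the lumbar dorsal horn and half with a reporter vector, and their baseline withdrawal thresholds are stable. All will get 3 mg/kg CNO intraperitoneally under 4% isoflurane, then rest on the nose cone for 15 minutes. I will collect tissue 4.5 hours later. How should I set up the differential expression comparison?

Change the dosing before you collect anything, because these rats will probably never become hypersensitive. Touch and movement during the first minutes of astrocyte Gq activation appear to make nociceptive synapses strengthen. Without that input they weaken, so you could find real expression changes and attribute them to the wrong state. Anesthetizing the controls equally cannot bring the effect back.

1. Habituate the rats to handling, inject them awake, and release them immediately.
2. Give both vector groups CNO, handle them identically, and record activity for at least 15 minutes.
3. Measure thresholds at 1.5 hours and just before collection. Subtract the mean control change from baseline from the mean hM3Dq change. The result should be clearly negative.
4. Verify receptor expression, then compare transcripts between the awake-dosed vector groups.

If you keep an anesthetized arm, give it its own controls and test the interaction between vector and dosing condition. Interpret that cautiously, since the sensory explanation rests mainly on recordings and this design cannot separate lost input from isoflurane's other actions.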